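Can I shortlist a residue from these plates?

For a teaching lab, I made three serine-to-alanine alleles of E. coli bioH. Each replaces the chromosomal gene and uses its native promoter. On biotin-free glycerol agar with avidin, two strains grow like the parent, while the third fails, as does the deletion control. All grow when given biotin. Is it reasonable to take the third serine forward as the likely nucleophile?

Yes. Plates like these can mislead when an induced plasmid overproduces the enzyme, because cells need so little biotin that an abundant, crippled protein can supply it. Your alleles are single copies under the native promoter, so nothing is being overproduced. The parent grows, the deletion fails, and the mutants separate clearly, so read the plates as they stand. The third serine is your candidate, and the other two are probably not catalytic. As usual, purify the mutant and compare its folding and activity with the wild type, since instability could also prevent growth.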